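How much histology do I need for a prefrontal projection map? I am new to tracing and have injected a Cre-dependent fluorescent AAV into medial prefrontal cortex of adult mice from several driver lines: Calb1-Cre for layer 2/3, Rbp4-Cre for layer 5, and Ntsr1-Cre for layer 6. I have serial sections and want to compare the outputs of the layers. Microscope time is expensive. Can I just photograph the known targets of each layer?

Your images arise when virus enters a cell that makes Cre, whatever layer that cell occupies. Most drivers got their layer assignments in primary cortex, and they can select other cells in prefrontal cortex. Photographing only expected targets could miss a major projection.

Calb1-Cre stays mostly in layer 2/3, while Rbp4-Cre picks up some layer 2/3 along with layer 5. Ntsr1-Cre is your biggest risk, and labs get conflicting results. You may see a few layer 5a cells projecting densely to accumbens and nothing in layer 6 (GN220). You may instead see mostly layer 6 cells projecting to mediodorsal thalamus, plus scattered layer 5 cells (a line listed as GN209). It remains untested whether the founder is responsible, and these descriptions are largely qualitative, so check your own material:

1. Get the exact line designation from your supplier.
2. Counterstain before naming layers. Use calbindin for 2/3, Ctip2 for 5b and 6, and FoxP2 for 6. The strip between calbindin and Ctip2 is 5a. You can recognize prelimbic cortex by its parvalbumin-poor layer 2/3.
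3. Boost the reporter with an antibody, or you will overlook thin axons and some cell bodies.
4. Scan the entire brain at roughly 300-micrometer intervals. Above all, include both accumbens and thalamus. Calbindin delineates accumbens, and tyrosine hydroxylase delineates the ventral tegmental area (VTA).
5. Compute density as axon length divided by imaged volume, then take ratios between targets within each animal. Count cell bodies too, since a lightly labeled brain may lack thalamic axons.
6. Inject primary motor cortex in additional mice with the same virus. A conventional result makes a bad line or virus unlikely.
7. Verify with retrograde tracing. Expect about nine in ten accumbens-projecting cells in layers 2/3 and 5a, and nearly all VTA-projecting cells in 5b and 6. Markers cannot replace this step, because some accumbens-projecting cells express Ctip2 and many VTA-projecting cells express FoxP2.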